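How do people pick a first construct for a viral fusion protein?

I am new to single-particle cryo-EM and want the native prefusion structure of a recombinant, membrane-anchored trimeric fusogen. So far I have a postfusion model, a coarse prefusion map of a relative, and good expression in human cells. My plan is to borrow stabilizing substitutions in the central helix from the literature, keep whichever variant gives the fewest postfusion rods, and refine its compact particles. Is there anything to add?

Add full-length wild type, and image it first. A lack of rods shows that you blocked the final state, but you may have trapped an intermediate.

In particular, if those substitutions are prolines, ask whether each site is already bent before fusion. Prolines work well in such hinges. Where a helix is straight both before and after fusion, they can disfavor both ends. That is the likely reason H516P holds HSV-1 gB in an open, primed form with kinked central helices.

Keep the membrane-proximal region and any contacts between protomers, and extract gently, for instance in DDM/CHS at pH 8. Unmodified HSV-1 gB stays roughly 80% closed this way, although that estimate has limited support and may not transfer to your protein.

Next, subclassify the compact particles in three dimensions and count the states, inspecting helix shape and apex closure. If you need uniformity, place a disulfide between residues that touch when closed and separate on opening, as S392C/A527C does in gB. Finally, compare every variant's structure with wild type.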